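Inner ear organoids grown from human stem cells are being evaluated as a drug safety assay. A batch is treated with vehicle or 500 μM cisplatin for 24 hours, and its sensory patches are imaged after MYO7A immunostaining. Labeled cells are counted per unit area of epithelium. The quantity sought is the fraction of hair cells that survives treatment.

Let N be the control hair cell density, s the fraction remaining intact, and d the probability that an intact cell stains above threshold. Ignoring dying cells, the treated MYO7A count is M = N × s × d. With d near one in controls, the treated-to-control ratio is s × d, which equals survival only if treatment leaves d unchanged.

In neonatal mouse cochlea, this exposure drives d toward zero while s stays near one, probably because protein synthesis stalls. The ratio then signals devastation in an almost fully populated epithelium.

To isolate s, we need a count that is independent of d. Add phalloidin and a nuclear dye, and let C be the density of bundles or cuticular plates with intact nuclei beneath them, regardless of MYO7A. Then s = C(treated) / C(control), and d = M / C within each condition.

Organoids may behave differently, but the model supplies a test. Culture some for another 24 hours without cisplatin. Reversible fading predicts that M climbs toward C while C holds steady, whereas true loss leaves both low.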